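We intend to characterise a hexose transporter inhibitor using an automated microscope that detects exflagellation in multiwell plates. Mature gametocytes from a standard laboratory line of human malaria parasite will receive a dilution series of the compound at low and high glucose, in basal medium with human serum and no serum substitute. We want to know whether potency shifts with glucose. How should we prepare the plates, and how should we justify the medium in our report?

Hold serum at 0.1% (10 µL per 10 mL) in every wash and test well, starting from glucose-free medium. The usual 10% adds around 500 µM glucose, so your low-glucose wells would be far richer than labelled. Removing serum entirely makes P. falciparum NF54 unreliable in Albumax-free RPMI even at high glucose, and such variation could pass for inhibition. With 0.1%, NF54 responds fully given glucose and not at all otherwise.

Verify this for your line in drug-free wells. Those with 11.1 mM glucose should equal a reference containing glucose and 10% serum, and those without glucose should show no centres. If either test fails, titrate serum from 10% to zero, with and without glucose, in at least three independent cultures, and take a level passing both.

You can safely write, "Trace serum was retained for consistent exflagellation, which likely requires a serum constituent besides glucose." Writing "serum supplies an essential factor" goes too far, since protein might merely limit handling damage. Use the first wording, and report the residual 5 µM glucose as an estimate.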